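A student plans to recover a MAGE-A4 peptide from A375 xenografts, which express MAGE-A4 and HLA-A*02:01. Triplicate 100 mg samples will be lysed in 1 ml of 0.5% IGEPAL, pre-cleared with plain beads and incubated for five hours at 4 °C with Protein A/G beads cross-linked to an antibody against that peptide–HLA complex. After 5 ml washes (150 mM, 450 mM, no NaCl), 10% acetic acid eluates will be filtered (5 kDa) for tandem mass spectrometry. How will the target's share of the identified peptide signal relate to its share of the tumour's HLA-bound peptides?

The target's share of the identified signal will be far greater than its share of the tumour's HLA-bound peptides, probably by orders of magnitude. It should be among the most prominent HLA peptides in all three eluates.

A tumour cell displays thousands of different peptides on roughly a hundred thousand class I molecules. An antigen such as this typically occupies tens to hundreds of them, a fraction of one per cent. Mild detergent releases the complexes intact, and the antibody selects those carrying MAGE-A4, along with any close mimics. Most others wash away. Acid then frees the retained peptides, which pass through the filter while the HLA chains stay behind.

One might ask whether the target could turn up merely because HLA sticks to beads. Such sticking samples complexes roughly in proportion to their abundance, so it would contribute traces of common housekeeping peptides and could not lift a rare one towards the top. Pre-clearing and the salt washes reduce it further. Misassignment is also an unlikely source of a strong signal, since it would require the same wrong peptide to match both the precursor mass and the fragment series in every replicate.

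Peptides ionise with different efficiencies, so the signal share is only an approximate measure of the eluate's composition. A large share reflects the antibody's selective enrichment and does not estimate how much of the tumour's HLA carries MAGE-A4.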